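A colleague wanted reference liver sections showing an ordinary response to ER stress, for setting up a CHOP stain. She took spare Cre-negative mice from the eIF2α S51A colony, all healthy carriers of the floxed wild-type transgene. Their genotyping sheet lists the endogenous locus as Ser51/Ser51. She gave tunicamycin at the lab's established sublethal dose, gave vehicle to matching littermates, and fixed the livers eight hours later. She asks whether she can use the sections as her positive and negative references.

Both endogenous alleles in these mice encode serine at position 51, so all their eIF2α can be phosphorylated. That settles whether they are suitable.

Cre-negative animals from this colony deserve caution when they are S51A homozygotes. Those mice rely on the transgene for all their wild-type protein, which may be scarce despite abundant mRNA and must compete with the mutant form. They can look well and still fail under ER stress. Her mice make no mutant protein and do not depend on the transgene, so there is no rescue to validate and no reason to breed additional genotypes for this job.

She should go ahead as planned. She can process treated and vehicle sections together, include a section without primary antibody, and choose the antibody dilution that gives clear nuclear staining in treated liver with little signal after vehicle. Imaging settings should be the same for both. Recording the genotype, dose, and collection time on the blocks will let others reuse them as references for an intact response.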